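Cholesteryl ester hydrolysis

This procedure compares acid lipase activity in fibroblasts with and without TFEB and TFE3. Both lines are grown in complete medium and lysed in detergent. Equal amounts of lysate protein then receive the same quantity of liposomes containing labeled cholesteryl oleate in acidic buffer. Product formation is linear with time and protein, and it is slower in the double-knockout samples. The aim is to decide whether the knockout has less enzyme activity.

The liposomes are added after lysis, so no cell has to internalize them. Living knockouts can take up less even when fed, making failed delivery look like a weak response. Reports of this vary, so measure uptake if you move to intact cells.

1. Use identical substrate concentrations, because both extracts have direct access to the lipid.
2. Subtract a no-lysate blank to remove background hydrolysis.
3. Divide product by time and protein to compare independent preparations.
4. Read a reproducibly slower rate as lower activity, since uptake plays no part.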